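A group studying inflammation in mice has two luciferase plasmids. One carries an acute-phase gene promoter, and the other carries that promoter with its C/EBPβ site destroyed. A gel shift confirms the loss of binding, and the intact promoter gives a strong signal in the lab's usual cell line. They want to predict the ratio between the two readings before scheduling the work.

Model mutant output as B and wild-type output as B(1 + ac), where a is the site's potential contribution and c is the host's support, from 0 to 1. The ratio is 1/(1 + ac). Without suitable isoforms and coactivators, c approaches zero and the ratio approaches 1, regardless of replication. Overexpression might simply raise B, so it cannot establish c.

This may explain why papillomavirus C/EBPβ sites worth fourfold in HeLa appear dispensable in BRM/BRG1-deficient C33A. Reports vary, and mouse promoters may differ. Before predicting anything, test a known activating-site mutant in your line beside a responsive one.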